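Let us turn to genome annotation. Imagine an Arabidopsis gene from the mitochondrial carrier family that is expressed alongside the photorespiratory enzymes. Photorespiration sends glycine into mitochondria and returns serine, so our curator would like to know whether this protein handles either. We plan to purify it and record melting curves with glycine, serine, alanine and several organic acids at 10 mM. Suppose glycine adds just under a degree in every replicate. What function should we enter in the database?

The compound our hypothesis favours is glycine, and at 10 to 50 mM glycine also stabilizes carriers that transport quite different things. Alanine does the same. A protein with no role in photorespiration could therefore give us just the result we hoped for, in every replicate. Nor can we dismiss the rise for being small, since true substrates sometimes add less than two degrees.

So we bring in several relatives with known jobs, say the phosphate, ADP/ATP and dicarboxylate carriers. We put them and our protein in one buffer, detergent and lipid, and test glycine and any other hits in triplicate at 10 and 50 mM. From each melting temperature we subtract that same protein's value without compound. Then we compare proteins at each concentration. We have to measure this background, as its size may vary between carriers.

If the relatives gain about as much, the shift probably reflects general stabilization, and we leave the substrate unassigned. If our protein alone responds, or responds clearly more, we test glycine transport and annotate from that result.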